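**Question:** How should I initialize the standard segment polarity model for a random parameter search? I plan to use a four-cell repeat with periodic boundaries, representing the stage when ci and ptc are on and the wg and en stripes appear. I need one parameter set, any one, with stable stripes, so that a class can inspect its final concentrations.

**Best answer:** The customary start assigns zero to some products that the embryo already contains. In a system with several stable states, the rush to make up such a deficit can decide where things settle. Here WG can turn on en before the repressor CN builds up, so many sets that could hold stripes get discarded.

That would matter if you were estimating how common working sets are. You need a single example, though, and a stable striped state satisfies the same equations however it was reached. Missed sets cost you only some extra draws.

Set wg and WG to 1 in one cell, en and EN to 1 in its posterior neighbor, and everything else to zero. Expect to try a few hundred sets, and keep the first that settles into the right stripes.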